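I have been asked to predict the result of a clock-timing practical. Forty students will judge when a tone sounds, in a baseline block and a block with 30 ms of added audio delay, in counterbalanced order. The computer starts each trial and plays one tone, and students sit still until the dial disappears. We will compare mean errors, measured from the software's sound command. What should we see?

Practice is the obvious worry, but counterbalancing spreads it across both conditions.

What catches my eye is a small difference between averages over many trials. A big jump on a handful of them, thinned out by the others, can pass for a modest change throughout. When people time a keypress and its tone, occasionally reporting the wrong event moves each mean inward by roughly the mistake rate times the gap, imitating perceptual binding. There I would have to model individual reports.

That requires a second event with its own clock position. Our students make no movement while the dial is showing, and they cannot perceive the software command. The tone is all there is to report.

I therefore expect reports about 30 ms later in the delayed block, give or take sampling error. I will subtract each student's baseline mean as usual and give the class average with its confidence interval.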